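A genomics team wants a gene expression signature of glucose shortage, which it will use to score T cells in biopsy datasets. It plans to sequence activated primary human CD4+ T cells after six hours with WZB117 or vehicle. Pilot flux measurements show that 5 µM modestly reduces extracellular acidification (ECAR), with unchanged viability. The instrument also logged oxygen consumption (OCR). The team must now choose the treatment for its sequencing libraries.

**1. Most people would pick the lowest effective, nonlethal dose. Why might that spoil the signature?**

In these cells, WZB117 reduces respiration at just 1 µM and abolishes glycolysis only at about a hundred times that. Genes responding to 5 µM could reflect respiratory stress, causing biopsies to be mislabeled as glucose-starved.

**2. What should precede sequencing?**

Because laboratories report mixed results, the team should titrate against both rates itself. After a baseline in glucose-free medium containing glutamine, expose separate wells to vehicle or 1, 5, 12.5, 25, 50 or 100 µM for 25 minutes. Calculate (OCR after exposure/baseline OCR), divided by vehicle's equivalent. A deficit here cannot come from blocked glucose entry. Supply glucose to 1 g/L and calculate inhibition as 1 − (treated ECAR rise/vehicle ECAR rise). Confirm reversal with 4.5 g/L 2-deoxyglucose.

**3. Which samples should be sequenced?**

Use drug-treated cells only if glycolysis is strongly inhibited while respiration and viability remain within vehicle variation across donors, including after six hours in culture medium. That is unlikely, so budget for glucose-deprived and glucose-restored samples.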